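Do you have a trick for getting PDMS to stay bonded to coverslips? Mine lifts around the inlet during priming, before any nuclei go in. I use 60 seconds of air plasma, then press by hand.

The most useful trick is to bake the chip straight after bonding, at about 80 °C for 15 to 30 minutes. I'd also try 20 to 30 seconds of plasma, since 60 can overtreat PDMS in some cleaners and leave a brittle surface that bonds poorly.

Lifting at the inlet often means debris or a raised lip from punching. Use a sharp punch from the channel side, then clean that face with Scotch tape. Rinse the coverslip with isopropanol and dry it completely. Treat both pieces with their bonding faces up, join them within a minute, and press only lightly, without repositioning.

Tubing can also pry the bond open. Insert it only partway, so it never touches the glass, and tape it down nearby. Prime with a pump at a few microlitres per minute, because a thumb on a small syringe easily generates several bar.

To find the right exposure, bond scraps at 15, 30 and 60 seconds, bake, and peel. A good bond tears the PDMS and leaves some on the glass. If the scraps hold but chips lift, look at the inlet or for a blocked channel. If all peel cleanly, try fresh coverslips and another plasma cleaner, ideally with oxygen. A collar of uncured PDMS, baked on, can rescue a minor edge leak.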